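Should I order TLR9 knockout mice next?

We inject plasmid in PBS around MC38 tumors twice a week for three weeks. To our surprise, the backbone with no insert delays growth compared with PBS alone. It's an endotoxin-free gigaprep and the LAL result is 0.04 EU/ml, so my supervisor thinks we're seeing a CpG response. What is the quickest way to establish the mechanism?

Extract part of that batch with Triton X-114 and retest it before ordering knockouts. A low LAL reading leaves room for other bacterial immunostimulants, and these could explain your delay. Extraction preserves every CpG, so losing the activity would point to something carried along with the DNA.

Working with endotoxin-free solutions, dilute the plasmid to 0.8 mg/ml in TE and bring it to 0.3 M sodium acetate, pH 5.2. Mix in 0.03 volumes of detergent previously equilibrated against TE. Give it 15 minutes on ice, ten at 37°C, and a two-minute spin at 400 × g at room temperature. Your DNA is on top. Take that layer through two more rounds, precipitate with 0.7 volumes of isopropanol, rinse with 70% ethanol, and let it redissolve in TE at 4°C for a day or two.

Then follow tumor growth with PBS, untouched prep, and extracted prep, matching DNA dose and supercoiling. This check matters because the supporting evidence comes from one laboratory. Knockouts become worthwhile if the cleaned backbone still delays growth.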